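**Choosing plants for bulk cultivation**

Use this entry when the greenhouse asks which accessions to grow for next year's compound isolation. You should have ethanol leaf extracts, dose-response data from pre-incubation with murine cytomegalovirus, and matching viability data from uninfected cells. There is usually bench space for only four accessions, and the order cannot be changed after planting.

An order based on protection alone may fill the greenhouse with plants whose only active is pheophorbide A. Traces of this common chlorophyll product can inactivate enveloped viruses despite dark incubation.

1. Quantify it in each extract by HPLC at 650 nm against a standard. Mere presence is no reason for rejection, because good extracts contain it too.
2. Titrate pure pigment in three independent runs with our virus, cells and lighting. Results elsewhere are inconsistent, so verify that it acts at the concentrations present.
3. Fit P(c) = c^h / (EC50^h + c^h), where h is the slope, and set c = dose × mass fraction. This predicts protection from pigment alone.
4. Subtract the prediction from measured fractional protection at non-toxic doses. Dilute if the prediction nears 100%, because the ceiling hides other activity.
5. Rank extracts protecting above 80% by this excess. Require it to clear measurement and prediction uncertainty, since assay noise alone may be ten points.
6. Partition the leaders between ethyl acetate and water, and repeat the comparison before ordering, because an excess can disappear on separation.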